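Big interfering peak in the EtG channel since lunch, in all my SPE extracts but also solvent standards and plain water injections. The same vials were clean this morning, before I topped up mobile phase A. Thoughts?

The top-up has very likely contaminated mobile phase A. The same vials were clean earlier and plain water now shows the peak, which clears your extraction. In a gradient, a contaminant in A can collect on the column during equilibration and elute as a peak in every run.

Make fresh A in a clean bottle, using different water and a different bottle of additive if possible. Rinse the inlet filter, purge the line, flush the column with high organic for 15 to 20 minutes, then re-equilibrate and run three blanks. For confirmation beforehand, run a zero-volume injection with normal and then tripled equilibration time. A peak that grows is coming from the mobile phase.

If it survives the change:

- A peak that shrinks with each blank suggests residue or carryover from a high sample, so keep flushing and clean the needle and seat.
- A peak that needs an actual injection points to the autosampler, so replace the needle wash.
- A steady peak without injection suggests a shared ingredient or dirty hardware, so try bottled LC-MS water, fresh B and a new guard column.

Once the blanks and a low standard pass, reinject everything since lunch, as the extracts should be fine. Replacing bottles instead of topping up will make any repeat easier to trace.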